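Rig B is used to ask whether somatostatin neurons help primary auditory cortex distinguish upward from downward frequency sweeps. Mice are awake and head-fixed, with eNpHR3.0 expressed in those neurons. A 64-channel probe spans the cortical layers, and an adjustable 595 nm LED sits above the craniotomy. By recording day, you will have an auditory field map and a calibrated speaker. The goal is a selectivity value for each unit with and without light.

1. **Record spontaneous activity and reference sounds before any illumination.** You need this baseline to recognize later changes. Firing should be sustained, and sparse bursts may indicate surgical damage.
2. **Pulse briefly in silence, starting dim, and stop at the first clear rise in firing.** Do not explore higher powers. Excessive silencing can abolish responses and leave cortex irreversibly bursty, compromising even interleaved light-off trials.
3. **Confirm that 100 × (on − off)/off is 25–100%, and keep that intensity.** Around 1–3 mW/mm² at the surface may suffice, but titrate each mouse, because brightness does not equal suppression.
4. **Interleave trials with sweeps of 5–40 octaves/s,** where cortex appears to contribute most. Illuminate from 500 ms before each sound until 300 ms after it ends.
5. **Compare |U − D|/(U + D) for upward and downward responses.** Light shifts background firing, so first subtract each condition's own 200 ms presound baseline and set negative responses to zero.
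6. **Recheck light-off rate, burstiness, and responses after calibration and at the end.** The risk is unquantified and labs' results conflict, so verify your own preparation. After a persistent shift, a null says little. Repeat gently in an unexposed mouse.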